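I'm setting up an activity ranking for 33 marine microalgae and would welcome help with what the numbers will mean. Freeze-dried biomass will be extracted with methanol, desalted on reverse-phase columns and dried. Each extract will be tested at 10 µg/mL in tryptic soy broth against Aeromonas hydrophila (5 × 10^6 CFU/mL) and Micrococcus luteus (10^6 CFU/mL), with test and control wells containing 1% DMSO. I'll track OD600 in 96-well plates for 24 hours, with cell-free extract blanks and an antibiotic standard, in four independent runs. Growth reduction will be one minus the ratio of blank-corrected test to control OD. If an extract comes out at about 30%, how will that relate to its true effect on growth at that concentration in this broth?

OD600 follows bacterial biomass through light scattering, so the question is whether anything else differs enough between test and control wells to distort the ratio. Algal pigments are the natural suspect, since methanol extracts chlorophylls. At 10 µg/mL of total extract, though, their absorbance at 600 nm should be roughly 0.01 or less, against culture readings of several tenths or more, and your cell-free blanks subtract it. Desalting removes sea salt, DMSO is matched, and the extract adds negligible nutrition to such a rich broth.

Compare extracts at the same time point within each species, because the two organisms grow at different rates and an early delay can disappear by the plateau. Your curves will show which pattern you have, and the four runs will show whether neighbouring ranks really differ.

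A result of about 30% is therefore a fair estimate of the true effect: within your run-to-run uncertainty, that extract at 10 µg/mL reduced growth in this broth by about 30% at that time.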